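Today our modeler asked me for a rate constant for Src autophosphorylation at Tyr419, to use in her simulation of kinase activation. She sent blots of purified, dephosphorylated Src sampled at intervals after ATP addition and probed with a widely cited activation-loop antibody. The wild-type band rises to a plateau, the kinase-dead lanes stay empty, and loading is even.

Most people would fit the band intensities straight away, but that rate could blend several tyrosines. Dead Src autophosphorylates nowhere, so neither its empty lanes nor the antibody's citations tie this curve to Tyr419.

I will first run identically prepared Y419F beside both proteins, adding a general phosphotyrosine blot. If Y419F loses the antibody signal yet still autophosphorylates, I can fit background-corrected signal divided by total Src. Otherwise, I need to follow the site by tandem mass spectrometry. Subtracting the Y419F curve would mislead, because the mutation can change activity.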